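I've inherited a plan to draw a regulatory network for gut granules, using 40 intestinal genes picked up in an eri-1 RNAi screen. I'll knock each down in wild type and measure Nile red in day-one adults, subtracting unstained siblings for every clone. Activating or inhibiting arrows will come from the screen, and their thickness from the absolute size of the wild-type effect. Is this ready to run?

Gut autofluorescence is the obvious objection, but the unstained siblings account for it. What bothers me is taking the sign from a sensitised system and the size from a normal one. That works only if sensitisation is pure amplification. If it also takes depletion from partial to severe, or spreads it to places where the target does another job, the two systems may disagree about direction.

Here eri-1 supplies the sign, and taking absolute values would erase any disagreement from wild type. A knockdown that lowers uptake in the screen and triples it in wild type would get a thick activating arrow, with the contradiction counted as support. Having only intestinal genes doesn't protect me, since even those can reverse, possibly through depth alone.

I should expect plenty of smaller effects and allow for a few inverted ones. I'll run both strains together, matched by stage, with pgp-2 and glo-3 as controls that should dim both. I'll keep signed values, log2(knockdown / that strain's empty vector), with two-sided confidence intervals. Genes whose intervals lie on opposite sides of zero get their own list and an independent repeat. I'll also check their images for arrest, small size or gut damage, which could change uptake indirectly.

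Since the mechanism isn't known, I'll then titrate each such clone with empty-vector bacteria in eri-1. If a low dose mimics wild type, depth is probably the reason. If none does, I'll set gut-restricted against neuronal knockdown. None of these genes gets an arrow until I've checked a mutant or a tissue-specific rescue.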